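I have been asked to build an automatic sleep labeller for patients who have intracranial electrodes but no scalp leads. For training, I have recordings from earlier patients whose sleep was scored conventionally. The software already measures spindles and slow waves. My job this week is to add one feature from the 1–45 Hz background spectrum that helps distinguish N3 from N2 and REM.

The usual choice is a straight-line slope, which separates stages but confuses bend position with steepness. Substituting the exponent from a curved fit would lose that separation: it is nearly identical across these stages, inheriting neither the broadband ranking nor the 30–45 Hz one.

I will therefore fit log10 P(f) = b − log10(k + f^χ), plus peaks, and use knee frequency, k^(1/χ), as my primary feature. Low values should indicate N3. Its usefulness for single epochs is unproven, so I will check it on held-out patients.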